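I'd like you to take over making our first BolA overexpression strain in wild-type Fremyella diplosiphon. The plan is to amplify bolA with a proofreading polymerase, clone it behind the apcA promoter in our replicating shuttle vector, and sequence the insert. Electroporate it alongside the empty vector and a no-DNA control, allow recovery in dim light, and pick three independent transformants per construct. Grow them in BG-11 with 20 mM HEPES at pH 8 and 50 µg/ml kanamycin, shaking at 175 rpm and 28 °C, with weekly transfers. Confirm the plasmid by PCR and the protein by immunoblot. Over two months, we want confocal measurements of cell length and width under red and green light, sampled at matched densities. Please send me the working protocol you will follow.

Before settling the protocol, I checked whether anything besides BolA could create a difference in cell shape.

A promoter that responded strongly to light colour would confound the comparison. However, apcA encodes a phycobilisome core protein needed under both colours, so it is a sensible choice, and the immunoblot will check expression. Will both strains tolerate the same kanamycin dose? That seems safe to assume, since they carry the same resistance gene. Yet stronger selection may favour more plasmid copies, each adding strongly expressed BolA. The consequence cannot be worked out from principles, but limited experimental evidence in this system indicates that the overexpressor lyses above about 3.5 µg/ml, while empty-vector cells tolerate 50.

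I will therefore select and grow both constructs at 3.5 µg/ml, keeping backups at 2 µg/ml and testing the no-DNA control at both doses. Because early growth can mislead, I will check supernatants at every transfer for blue or pink pigment from lysis, and use the backups if it appears. Cloning, electroporation, other growth conditions, PCR, immunoblotting and imaging will follow your plan.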